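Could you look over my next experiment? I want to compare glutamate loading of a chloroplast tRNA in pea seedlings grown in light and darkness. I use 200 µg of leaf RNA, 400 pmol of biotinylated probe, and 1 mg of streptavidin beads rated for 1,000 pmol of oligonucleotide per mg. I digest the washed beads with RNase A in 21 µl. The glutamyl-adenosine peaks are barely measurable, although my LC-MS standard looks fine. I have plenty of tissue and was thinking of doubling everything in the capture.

I would cut the beads to 0.5 mg. That comes from multiplying your 400 pmol of probe by 1.25 and dividing by the rated capacity. You already have two and a half times the capacity the probe needs. In a 21 µl digest, twice the necessary beads can cost over half the product, so scaling everything up could make matters worse. A standard added afterward would still look healthy.

1. Divide one leaf preparation among 0.25, 0.5, and 1 mg of beads, with three tubes each and the same probe amount. The evidence behind this advice is narrow, so check it with your tRNA.
2. Combine the 2′ and 3′ isomer areas, divide by the standard area, and scale by measured supernatant volume over aliquot volume. Pick the smallest pellet that performs about as well as the best.
3. If you still need signal, use your spare tissue to reach 400 µg of RNA, leaving probe and beads alone.
4. Confirm that omitting RNase or using an unrelated probe gives no product.
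5. Give light and dark samples identical RNA and bead amounts, or a recovery difference could pass for a change in charging.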